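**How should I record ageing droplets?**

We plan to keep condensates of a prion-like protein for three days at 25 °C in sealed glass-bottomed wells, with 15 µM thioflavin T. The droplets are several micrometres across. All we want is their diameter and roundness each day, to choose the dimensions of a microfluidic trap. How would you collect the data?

**Best answer**

Old droplets and an amyloid dye bring to mind the danger of judging molecular structure by appearance. Condensates can remain round and look equally bright while the sample forms fibrils, for reasons unknown. Anyone timing that conversion needs the half-time of a bulk fluorescence curve, backed by electron microscopy.

To be misled, though, you would have to infer something about amyloid from the pictures. You want only size and shape, and a round droplet five micrometres wide has those dimensions whether or not the well contains fibrils.

Use ordinary fluorescence microscopy, since even fresh droplets stain. Calibrate the pixel size, avoid saturation, and photograph several fields per well daily. Then outline the droplets in focus and report their diameters and aspect ratios.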